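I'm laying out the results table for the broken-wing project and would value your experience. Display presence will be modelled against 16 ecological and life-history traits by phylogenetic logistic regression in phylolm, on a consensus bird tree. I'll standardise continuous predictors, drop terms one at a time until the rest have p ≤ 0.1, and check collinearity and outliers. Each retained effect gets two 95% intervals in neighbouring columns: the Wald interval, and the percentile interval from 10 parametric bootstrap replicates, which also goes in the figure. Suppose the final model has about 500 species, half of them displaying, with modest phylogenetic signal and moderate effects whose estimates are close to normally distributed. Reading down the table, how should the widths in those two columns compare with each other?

With about 500 species, balanced outcomes and nearly normal estimates, I expect the Wald standard error and the true bootstrap spread to be similar. The Wald interval spans 3.92 standard errors, and a well-sampled percentile interval would span about the same. What I need to work out is whether ten draws can locate the 2.5th and 97.5th percentiles.

A percentile interval cannot extend beyond the smallest and largest draws, and the extremes of ten normal draws average only 1.54 standard deviations either side of the mean. R's default quantile interpolation pulls those limits in to about 1.42. That gives a width near 2.84 standard errors, or roughly 72% of the Wald width. So the small number of replicates makes the intervals systematically short as well as noisy. With a hundred replicates the shortfall would be only around 5%, but with ten, a nominal 95% interval has roughly 80% coverage.

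I also wonder about the stepwise deletion, since it makes the retained effects look more certain than they are. However, both columns treat the final model as given, so they share that optimism and it should not appreciably change their relative widths.

Reading down the table, I expect the bootstrap interval to be narrower in roughly nine rows out of ten, by a little over a quarter on average. The ratio will jump around, mostly between about a half and one, and the intervals will often be lopsided and shift with the random seed. That apparent precision is an artefact, and the figure could show marginal effects excluding zero when their Wald intervals include it. I would rerun the final model with 1,000 to 2,000 replicates, after which the columns should agree closely, and plot the Wald intervals until then.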